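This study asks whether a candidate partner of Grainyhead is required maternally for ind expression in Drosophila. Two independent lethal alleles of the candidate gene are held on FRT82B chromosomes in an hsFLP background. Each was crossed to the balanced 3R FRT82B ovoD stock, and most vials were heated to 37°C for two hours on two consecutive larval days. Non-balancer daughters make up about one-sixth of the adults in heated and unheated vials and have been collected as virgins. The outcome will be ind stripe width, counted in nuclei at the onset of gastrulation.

The standard analysis treats every embryo from a mutant/ovoD mother as clone-derived, an approach that fails when the mutation is lethal over the ovoD chromosome. This happens with grainyhead (grh) and the common 2R stock, probably because that insertion disrupts grh. Such clones must be made over FRT GFP and their embryos selected by lack of fluorescence.

The present crosses use a different gene and a 3R insertion, and the required daughters have appeared at the expected one-sixth. The incompatibility is therefore absent, and the study will proceed with ovoD selection.

1. Unheated females will be mated and monitored as a sterility control. Provided they lay essentially no eggs, all embryos from their heated sisters will be counted as lacking the maternal product.
2. Heated females will be divided between wild-type fathers and fathers carrying the mutation over a lacZ-marked balancer. The first cross tests maternal loss, while the second also removes zygotic function from half the embryos.
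3. Control clones will be made in the same way from an unmutated FRT82B chromosome.
4. Timed collections will be fixed without sorting and probed for ind and lacZ together.
5. The proportion of lacZ-positive embryos from balancer fathers will be compared with the expected half. If it agrees, unstained embryos will be classed as zygotic mutants. A clear shortfall will leave genotypes unassigned until another marker is validated.
6. A scorer unaware of the cross will measure stripe width at mid-embryo in closely staged specimens, recording an absent stripe as zero.
7. Each group will be reported as a full distribution, together with its difference from controls and a confidence interval that accounts for separate collections.
8. A defect will be attributed to the candidate gene only if both alleles produce it. Any zygotic contribution will also be checked using fathers that carry a deficiency for the locus.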